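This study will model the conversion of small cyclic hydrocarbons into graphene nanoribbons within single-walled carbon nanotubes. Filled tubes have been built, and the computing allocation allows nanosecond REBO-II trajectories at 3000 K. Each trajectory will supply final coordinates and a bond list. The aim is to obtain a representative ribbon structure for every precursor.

The usual first move is to speed fusion by stripping hydrogen or drastically weakening its bonds. That removes the edge caps that keep ribbons flat, favoring cages and inner tubes.

We will instead retain every atom and target a C–H energy near 3.8 eV by changing only the attractive exponent, from 1.4344 to about 1.54 Å⁻¹. Because the usable range is narrow, each precursor will be scanned over 1.50–1.57 in 0.01 increments. Selection will require abundant hexagons, mean out-of-plane distance around 0.6–0.8 Å, and approximately three bound hydrogens per ten guest carbons.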